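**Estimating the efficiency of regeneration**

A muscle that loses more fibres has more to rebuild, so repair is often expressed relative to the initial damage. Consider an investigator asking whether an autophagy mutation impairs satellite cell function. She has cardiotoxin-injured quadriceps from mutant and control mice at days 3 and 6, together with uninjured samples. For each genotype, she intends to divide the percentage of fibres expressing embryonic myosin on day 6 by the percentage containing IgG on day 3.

The ratio is meaningful only if its denominator counts fibres that needed replacing. When autophagy is reduced, IgG may enter a wide territory of fibres that apparently live on, even though their dystrophin is temporarily internalised. Including them could make normal repair look severely defective.

The denominator must therefore rest on morphology. Working blind across complete day 3 sections, the investigator compares each IgG-containing fibre with uninjured fibres of its genotype. If its calibre and shape are normal, its nuclei peripheral and its surroundings free of infiltrate, she records it as leaky. If it is beset by infiltrating cells, and typically shrunken or irregular, she records it as necrotic. Unclear cases are tallied apart. The index becomes:

Regeneration index = percentage regenerating on day 6 / percentage necrotic on day 3.

Since recovery of leaky fibres rests on sparse evidence, she also inspects the corresponding territory on day 6. Mature-sized, IgG-free fibres with peripheral nuclei justify their exclusion. A field of small, centrally nucleated fibres expressing embryonic myosin means that they died and belong in the denominator.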